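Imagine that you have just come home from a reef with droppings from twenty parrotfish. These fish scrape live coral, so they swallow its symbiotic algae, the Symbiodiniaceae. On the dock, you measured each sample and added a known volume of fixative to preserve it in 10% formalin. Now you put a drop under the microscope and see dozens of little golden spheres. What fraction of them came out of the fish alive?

Many of you will reason that formalin kills everything, so a viability dye is useless and we must count whichever cells look undamaged. But a dead cell can look perfect, and that count probably runs high, by an amount we don't know.

Here is the thing to remember. Symbiodiniaceae that were alive on entering 10% formalin reportedly go on excluding trypan blue during a short stain. Those that were already dead turn blue. You can use the tubes you have.

The evidence is narrow, so start with controls. Fix healthy symbionts, heat-killed symbionts and known mixtures, and treat them like your samples, matching storage where possible. You want brown, blue and the proportions you mixed. Use them to adjust staining and homogenization, and retreat to intactness only if they won't separate.

Next, homogenize each sample for about five seconds, containing the fumes. Pour it through 120-micrometer and then 20-micrometer nylon mesh, and keep what passes. Add two parts 0.4% trypan blue to three parts filtrate, giving 0.16%, and wait five minutes every time.

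Make eight hemocytometer counts in brightfield with the 20× objective. Look for round cells of about 6 to 12 micrometers with visible organelles and a prominent pyrenoid or accumulation body, and confirm them at higher magnification. Shape tells you what the cell is, and color tells you whether it was alive.

Your live fraction is brown divided by brown plus blue. For live cells per milliliter of feces, multiply the brown concentration by the total dilution from fixative and stain. Each fish is one replicate. A fish with no detectable cells contributes a zero to density averages but has no live fraction.

Finally, don't overclaim. Digested cells are invisible, so you haven't measured survival through the gut. Showing growth takes unfixed material. And don't assume any of this holds for other organisms, other fixatives or long storage.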